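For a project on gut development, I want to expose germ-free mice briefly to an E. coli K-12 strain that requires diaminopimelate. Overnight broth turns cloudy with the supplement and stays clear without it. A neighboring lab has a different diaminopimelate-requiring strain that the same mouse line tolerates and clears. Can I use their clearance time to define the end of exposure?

Borrowing their timing could label mice as unexposed while bacteria are still dividing. Clear broth does not exclude growth on traces of supplement, which requires no reversion. Wash both strains twice, culture them in twofold diaminopimelate dilutions with a zero control, and compare viable counts before and after incubation. If yours starts multiplying at a much lower concentration, assume it may grow in mice and prefer theirs. No cutoff guarantees clearance, so follow fecal counts at your actual dose for at least four weeks and retest recovered colonies for dependence.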